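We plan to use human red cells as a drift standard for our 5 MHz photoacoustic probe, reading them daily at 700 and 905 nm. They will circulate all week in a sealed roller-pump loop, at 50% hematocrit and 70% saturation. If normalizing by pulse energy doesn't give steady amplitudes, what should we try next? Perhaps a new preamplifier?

Your standard is an absorber packed in fragile particles under constant mechanical stress. When such particles break, the signal can change although no absorber leaves, possibly because the sample scatters less and light deposits its energy differently.

Here the pump can rupture red cells. In blood this concentrated, that lowers the amplitude, so you could blame healthy electronics for a decaying standard.

Constant total hemoglobin doesn't guarantee constant near-infrared amplitude: apparent hemoglobin follows the intact cells, falling about 1% for each percent lysed. Before replacing anything, spin a loop sample and compare its hematocrit and supernatant color with the starting material. Assay total hemoglobin separately to exclude real loss. If packed volume and signal have fallen together while the total holds, suspect the blood, and track instrument drift with a stable solid absorber instead.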